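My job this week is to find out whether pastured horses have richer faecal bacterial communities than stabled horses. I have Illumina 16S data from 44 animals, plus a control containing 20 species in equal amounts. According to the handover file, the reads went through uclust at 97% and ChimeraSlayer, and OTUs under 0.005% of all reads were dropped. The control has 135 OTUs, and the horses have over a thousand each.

A control nearly seven times too rich after mild filtering points to uclust, which is probably inflating the horses too. Forcing it down to 20 with a higher cutoff would spare its abundant members while sacrificing rare gut organisms. Instead, I will check the surplus for chimeras that ChimeraSlayer missed and for contamination from the horse libraries, then rebuild the table with UPARSE, which usually produces far fewer artefacts. I will keep 0.005% as my starting point and judge it by what the horse samples retain at higher and lower values.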